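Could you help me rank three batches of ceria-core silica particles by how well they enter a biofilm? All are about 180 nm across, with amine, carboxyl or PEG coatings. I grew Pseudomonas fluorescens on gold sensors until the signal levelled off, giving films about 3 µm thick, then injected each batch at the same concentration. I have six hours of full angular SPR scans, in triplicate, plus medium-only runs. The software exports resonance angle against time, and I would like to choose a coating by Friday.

Extract the reflectivity at the bottom of each plasmon dip, and base your ranking on that. Fit the minimum locally, without rescaling individual scans. Calculate ΔR = R(t) − R(t₀), where t₀ is injection, and subtract the medium-only change. The best candidate has the largest, fastest sustained rise beyond control and replicate variation.

Your exported angles could hide the winner. The plasmon senses only the lowest 300–400 nm, where arriving particles raise the angle but biofilm loosening lowers it. The angle can therefore fall for around eight hours whether or not particles penetrate, which is longer than your whole run. Particles near the gold scatter or absorb light, making the dip shallower even during that fall.

Do not substitute the waveguide feature near the total internal reflection edge, because in films this thin it can be faint and vanish during exposure.

Evidence for this approach is narrow, and restructuring can also raise R, so confirm particle depth by confocal imaging. If you can, repeat for 24–48 hours. An angle that eventually exceeds baseline supports accumulation at the base.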